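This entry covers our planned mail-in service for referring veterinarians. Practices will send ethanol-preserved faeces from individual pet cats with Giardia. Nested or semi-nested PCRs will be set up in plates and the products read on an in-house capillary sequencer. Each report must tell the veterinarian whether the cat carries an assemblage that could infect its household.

1. Book wells for 18S, β-giardin and glutamate dehydrogenase (GDH) on receipt. Clean F calls at the first two can accompany B at GDH, probably reflecting unequal amplification of assemblages by the different assays.

2. Begin with 18S, which amplifies from most samples. Include its 5′ diagnostic positions so that F is recognisable.

3. Never cancel GDH because earlier reads match. Although roughly four-fifths of cats give no GDH sequence, it uncovers otherwise missed B.

4. Rerun discordant samples with blanks to check for contamination. Confirmed discordance may represent coinfection or recombinants. You can score it by listing every assemblage seen.

5. Validate negatives before launch, since they are only as good as B recovery. Test each assay on pure B and B/F blends at several ratios and dilutions in faecal extract, with replicates and blanks. While B is being lost, report negatives as undetermined.

6. Name the loci that gave sequence, because failed wells exclude nothing. When validated assays show neither A nor B, sign the case out as "none detected; carriage not excluded".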